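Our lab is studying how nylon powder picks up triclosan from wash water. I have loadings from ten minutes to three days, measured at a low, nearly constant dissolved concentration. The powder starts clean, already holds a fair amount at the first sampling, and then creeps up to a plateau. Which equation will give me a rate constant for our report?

Best answer: That substantial loading at ten minutes, followed by a slow climb, suggests an early diffusion transient. Uptake is unusually fast while concentration gradients first form in the nylon. An exponential pinned to zero can only chase that jump by raising k, potentially as much as tenfold, and the plot may hardly show a problem.

Fit q = qe − (qe − q0)exp(−kt) to your loadings q, where qe is the plateau and q0 is a free parameter for the early gain. Leave out (0,0), which would drag q0 down and push k back up.

If the fast phase was over by ten minutes, report this k. If the first residuals still show a pattern, also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from q(0) = 0 with positive parameters. Try several relaxation times τ, starting the initial rate r0 near q0/τ. Prefer that result if the pattern consistently disappears.

Both fits assume a linear isotherm and less than 10% depletion, so verify those conditions too.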